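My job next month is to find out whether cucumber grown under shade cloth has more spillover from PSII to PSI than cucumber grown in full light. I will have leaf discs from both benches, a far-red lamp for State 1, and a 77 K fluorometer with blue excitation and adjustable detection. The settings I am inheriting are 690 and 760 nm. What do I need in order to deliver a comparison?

The channel comes first. Direct PSII light will masquerade as spillover, and my instinct is to move further into the far red. But State 1 cucumber has its lowest Fv/Fm near 750 nm, so that move would push the apparent value up.

I'll give all leaves at least 30 minutes at 720 nm and 10 μmol m⁻² s⁻¹, since State 1 reads higher than State 2 and I can't afford a mixture. For each bench, I'll collect the Fm spectrum and R = Fv/Fm at 690 nm and from 730 to 780 nm in tens. The minimum becomes my trial channel, without any claim that it is purest. If R is higher at 760 nm, both go in the report.

The spillover fraction of PSI fluorescence at Fm is S = [R(λ)/R690 − γ]/(1 − γ), with γ the direct PSII portion of Fm. This treats 690 nm as PSII alone and PSI's intrinsic emission as steady.

Could γ decide the comparison? Suppose shade gave an apparent 0.40 and sun 0.34. Any common γ leaves shade ahead. Yet γ = 0.20 for shade and 0.10 for sun gives 0.25 and 0.27. I clearly need separate values.

To get them, I'll fit R(λ) = γ(λ)·R690 + [1 − γ(λ)]·RI, with γ(λ) = (a + bλ)/Fm(λ), by least squares across 730–780 nm, solving for a, b and RI, PSI's Fv/Fm. Then I'll swap the line for a scaled quadratic fitted to isolated-PSII emission, skipping averaged templates with a vibronic shoulder because they fit badly. I need the trough reproduced, RI under all measured R values, and γ between zero and R(λ)/R690. I expect roughly 10–20% at 760 nm. Even a tidy fit is merely consistent with its assumptions of a PSII tail and a fixed Fv/Fm per photosystem.

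I'll plot S over γ = 0–0.20, treating that as a working range for 760 nm, and claim a shade effect only if it holds with each sample's own γ.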